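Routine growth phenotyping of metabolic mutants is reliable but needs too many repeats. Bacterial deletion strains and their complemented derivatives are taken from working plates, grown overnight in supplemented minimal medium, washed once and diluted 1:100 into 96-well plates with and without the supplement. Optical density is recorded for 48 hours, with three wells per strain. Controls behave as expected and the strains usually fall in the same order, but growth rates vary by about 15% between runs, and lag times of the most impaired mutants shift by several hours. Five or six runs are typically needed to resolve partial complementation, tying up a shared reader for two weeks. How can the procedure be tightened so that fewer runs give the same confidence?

The best gain is likely to come from standardising the inoculum. Plate age and time in stationary phase both affect lag, especially in impaired mutants, while a single wash leaves variable amounts of supplement.

Start each run from single-use frozen aliquots. Grow overnight, dilute into fresh supplemented medium for three or four doublings, and harvest at OD600 0.3 to 0.5, starting slow strains earlier. Wash twice in warm unsupplemented medium and inoculate at a measured OD of 0.01, keeping handling time constant. Use one batch of medium throughout.

Make the three wells three independent cultures, since replicate wells mostly measure pipetting. Put each mutant, its complement and wild type on the same plate in randomised positions, fill the perimeter with sterile medium, and fix the volume and shaking. Fit rates over the same blank-corrected OD window, then analyse log rates with run as a blocking factor. The stable ranking suggests that much of the 15% is a shared daily shift, so reanalysing existing data this way may already save repeats.

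Try three runs with these changes. If lag still wanders, test a fixed hour or two without supplement before inoculation to drain internal reserves. If variation follows well position, address evaporation and aeration. For differences that remain marginal, competition between marked strains is usually more sensitive and needs no reader.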